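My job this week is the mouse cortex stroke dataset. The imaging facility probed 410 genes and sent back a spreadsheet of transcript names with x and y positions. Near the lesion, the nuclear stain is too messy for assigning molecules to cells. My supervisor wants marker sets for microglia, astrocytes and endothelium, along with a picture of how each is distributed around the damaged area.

I need bins full enough for a population's markers to rise and fall together. Independent component analysis will do the unmixing, so I'll begin at 40 µm. Shrinking to one cell's width risks getting components that each track a lone gene. To locate that limit, I'll try six widths spanning 10 to 90 µm, with sctransform and about 100 components each. A gene contributes if its loading, z-scored within the component, reaches 3 in either direction. My final width must sit safely above the jump in single-contributor components and still resolve the lesion rim.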